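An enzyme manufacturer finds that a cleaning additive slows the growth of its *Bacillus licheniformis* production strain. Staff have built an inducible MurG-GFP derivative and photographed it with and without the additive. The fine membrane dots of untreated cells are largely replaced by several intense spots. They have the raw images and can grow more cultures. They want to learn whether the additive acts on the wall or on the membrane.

Start from what places MurG in the image. The reasoning comes from *B. subtilis*, and its mechanisms are inferred.

MurG tracks fluid membrane microdomains, so growing cells show many small foci. Over a short treatment, the fluorescence is mostly redistributed among three pools:

Total signal ≈ large foci + small foci + cytosol.

Now remove the membrane potential, as valinomycin does. MurG apparently does not need it to bind, so the cytosol gains little. MreB clusters, however, and is thought to collect some fluid domains. Large foci form while some small ones survive, becoming fewer with time.

Next bind lipid II, as vancomycin does. Large foci form again, but the small ones vanish, probably because lipid II is drawn from the remaining membrane. Add pore formation, as with nisin, and MurG also enters the cytosol.

The first pool grows in every case, so intense spots cannot identify a wall inhibitor. Only the other two pools distinguish the cases, which leads to this procedure.

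1. Titrate the additive and all three reference drugs to reduce growth by 50–70% without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, and include a matching medium control.
2. Treat near an OD600 of 0.3, since growth phase affects the pattern. Image at 10 and 30 minutes, discarding cells that have lost phase density.
3. Score each pool separately, and check that DiIC12 shows similar domain clustering.
4. Test depolarization with both DiSC3(5) and GFP-MinD, because either can mislead alone.
5. Overlay GFP-MreB frames taken 30 seconds apart. Complete overlap of unclustered, membrane-bound signal indicates arrested wall synthesis.

Base the conclusion on steps 4 and 5. The MurG patterns are qualitative and come from one drug per class, so use them in *B. licheniformis* only if your reference drugs reproduce them.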